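You might decide that young brain organoids cannot convert the thyroid hormone T4 into T3, since feeding them labeled T4 can leave no T3 in the medium. You would be wrong. Disrupted tissue performs the conversion, and intact cells possibly retain or destroy the product.

You might likewise clear a T cell receptor as ignoring normal cells because it triggers no cytokine. Yet the T cells may be discharging their granules, a response that probably takes less stimulation. Both tests ask for something beyond the event of interest, and so undercount it.

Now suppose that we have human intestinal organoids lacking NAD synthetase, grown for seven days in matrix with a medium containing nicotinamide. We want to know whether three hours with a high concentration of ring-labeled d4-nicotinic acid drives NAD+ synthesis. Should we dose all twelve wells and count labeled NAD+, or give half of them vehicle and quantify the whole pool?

The hormone had to reach the medium, the T cell had to make cytokine, and here the ring has to stay aboard. If it doesn't, the first design calls a useful precursor useless. Breaking open the cells won't rescue us this time, because the product would lack its tag wherever we looked.

In synthetase-deficient mouse intestine, nicotinic acid raises NAD+ without labeling it, probably because BST1 exchanges the base of nicotinic acid riboside for unlabeled nicotinamide. In human organoids that is only a suspicion, and the second design tests it. Measure absolute M+0 through M+4, and ask whether unlabeled and total NAD+ exceed vehicle. Then read the labels for the route: exchange should also raise labeled nicotinic acid riboside and unlabeled nicotinamide riboside.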